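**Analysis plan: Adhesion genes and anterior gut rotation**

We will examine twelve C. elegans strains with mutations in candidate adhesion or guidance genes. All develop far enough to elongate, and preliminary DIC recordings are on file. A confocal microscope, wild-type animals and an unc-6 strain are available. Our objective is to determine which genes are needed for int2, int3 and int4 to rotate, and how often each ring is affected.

Intestinal nuclei can occupy dorsal and ventral positions in a ring whose cells never left the sides. Scoring them could make a nearly fully penetrant mutant look almost normal. We will therefore score membranes in all twelve strains from the outset, since confirming DIC hits would not recover missed mutants.

1. **Labelling.** Every strain will carry an intestinal membrane reporter and a general membrane reporter of a different colour.
2. **Imaging.** Stacks will be taken roughly every eight minutes, beginning before rotation starts at about 340 minutes. We will score at 395–440 minutes, before movement interferes, after confirming this window in wild type.
3. **Orientation.** We will reslice each ring transversely, identifying it relative to the four-cell int1 and the germ-cell-associated int5. The midline will run from the ventral neurons to the hypodermis separating the dorsal muscle quadrants.
4. **Ring closure.** A second ring with three or four cells will be recorded separately as failed intercalation. A normal cell count will not count as evidence of rotation.
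5. **Primary call.** A ring is rotated when both boundaries have moved the same way around the gut, leaving its cells roughly centred dorsally and ventrally. It is unrotated when the boundaries remain near the midlines, regardless of the nuclei. One shifted edge or dorsal interdigitation does not qualify as rotation.
6. **Direction.** We will track each cell from its starting side. Normal rotation is clockwise from the anterior, with the right cell passing beneath the left dorsal muscles and the left cell crossing the ventral neurons. Reversals will be tallied separately.
7. **Controls.** Each ring will be compared with stage-matched wild type, where some incomplete rotation is expected. Our scoring must detect nearly universal int3 and int4 failure in unc-6.

A kinked anterior lumen near hatching will serve as supporting evidence. Posterior rings are excluded because they rotate later and, at least for int7, in the opposite direction.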